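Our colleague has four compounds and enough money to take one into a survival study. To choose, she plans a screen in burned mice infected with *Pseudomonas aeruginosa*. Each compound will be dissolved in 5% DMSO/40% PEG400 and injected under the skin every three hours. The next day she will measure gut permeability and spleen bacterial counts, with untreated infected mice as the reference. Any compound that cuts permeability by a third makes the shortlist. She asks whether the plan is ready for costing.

It needs revising, because an inactive compound could make her shortlist. In this model, repeated injections of that vehicle alone can roughly halve gut permeability, and they also lower gut inflammation and spleen counts. An untreated reference would award that improvement to every candidate.

The essential change is to score each compound against infected mice given vehicle at the same volume, site and times. She can retain the untreated group to see the vehicle's share. She should also budget for possibly larger groups, since less disease will remain to treat.

Reformulating now would be premature, as it is unsettled whether the solvents or the added fluid bring the benefit. She should first run a drug-free pilot of vehicle, equal-volume saline and no injections, large enough to detect a shift that matters. Negligible differences, or equal help from saline, mean she can keep the vehicle with matched volumes. If vehicle beats saline by a meaningful amount, she should pilot a replacement.

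The survival study should go only to a compound that clearly beats its matched vehicle.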